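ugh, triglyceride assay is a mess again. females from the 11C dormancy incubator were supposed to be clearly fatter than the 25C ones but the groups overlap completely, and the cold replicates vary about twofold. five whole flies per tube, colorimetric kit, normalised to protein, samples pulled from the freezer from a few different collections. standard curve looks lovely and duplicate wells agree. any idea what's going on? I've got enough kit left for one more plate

My best bet is that you're mixing collections that aren't comparable. Your curve and duplicates clear the kit and pipetting, and fat stores shift with age, time in the cold, larval crowding and food batch. Before using the plate, replot your data by collection, with triglyceride per fly and protein per fly separately.

Clustering by collection means you need matched samples. If protein is the noisy part, report per fly, especially as eggs add both protein and lipid to the warm females. If triglyceride scatters within collections, suspect extraction, since fat floats and is easily lost after spinning. Also, without a blank lacking lipase, you're counting free glycerol and eye pigment as fat.

For the last plate, use one cohort, with six to eight tubes per group and about three weeks of cold, and check a few sisters' ovaries for dormancy. In melanogaster, arrest tends to be deepest then, while earlier or much later collections can include many females with yolk. Grind five flies thoroughly on ice in 200 µl PBS with 0.05% Tween 20, set some aside for protein, heat the rest at 70°C for ten minutes, and vortex just before pipetting. Run duplicates with and without lipase, or subtract a separate free glycerol reading if your reagent is premixed. Try dilutions in a few wells first.

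If tight replicates still overlap, believe them, as your line may not get fatter overall. Nile red staining of the fat body would then show whether storage differs there.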